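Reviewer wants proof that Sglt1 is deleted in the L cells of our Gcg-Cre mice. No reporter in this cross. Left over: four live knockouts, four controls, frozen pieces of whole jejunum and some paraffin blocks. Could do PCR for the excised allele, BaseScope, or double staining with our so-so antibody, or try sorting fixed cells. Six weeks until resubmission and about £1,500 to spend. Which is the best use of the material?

I'd spend the money on BaseScope with GLP-1 immunofluorescence, since it shows loss specifically in L cells, and add excision PCR as cheap support.

1. This week, get a quote and delivery date for a probe confined to the floxed exons, as a truncated transcript may persist. Probe and kit could take most of your budget, so borrow reagents if possible.
2. Run the PCR on frozen jejunum from both genotypes. A knockout-only band proves recombination, though not the cell type.
3. Test the blocks with positive and negative control probes, and check that GLP-1 staining survives the protease. If it doesn't, apply and post-fix the primary before that step.
4. If the RNA is poor or you have fewer than three animals per genotype, use the live mice. Fix jejunal and ileal Swiss rolls in 10% neutral buffered formalin for 24 hours and cut at 5 µm.
5. Count dots blind in 50 to 100 L cells per mouse, reporting per animal. Neighbouring enterocytes are your internal positive control, and E-cadherin helps keep their dots out of your counts.

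If the probe can't arrive by week three, fall back on double staining, though the adjacent brush border makes the tiny L cell apex hard to judge. I'd skip sorting, which could consume all eight mice during optimisation.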